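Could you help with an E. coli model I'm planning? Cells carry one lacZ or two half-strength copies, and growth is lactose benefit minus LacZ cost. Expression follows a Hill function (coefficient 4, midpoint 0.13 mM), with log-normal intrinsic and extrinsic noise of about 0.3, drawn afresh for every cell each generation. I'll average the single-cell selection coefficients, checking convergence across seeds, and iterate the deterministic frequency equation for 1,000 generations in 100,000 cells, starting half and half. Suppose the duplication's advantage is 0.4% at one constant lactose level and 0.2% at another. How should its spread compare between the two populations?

The main question is whether a mean selection coefficient can represent cells whose fitness varies widely. Here the noise is redrawn independently for every cell and generation, so no lineage retains a lucky state. Each genotype's growth is then set by its arithmetic mean fitness, which already includes the effects of the nonlinear expression and benefit curves. Averaging over 50,000 cells reduces even a 30% fitness spread to roughly 0.13% per generation, with no consistent direction. Inherited expression states or population-wide lactose fluctuations could change this, but neither is in the model.

Genetic drift is also omitted, but population size times advantage is 200 to 400, and both types start abundant. Over 1,000 generations, drift would perturb the log odds by roughly 0.2 to 0.4, compared with selective gains of 2 and 4. That would blur individual trajectories without plausibly reversing the comparison.

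The duplication should therefore spread twice as fast in log odds at the 0.4% advantage. Its odds grow approximately as exp(st), giving about 98% after 1,000 generations, compared with 88% at 0.2%. The two populations reach 90% at about 550 and 1,100 generations, respectively.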